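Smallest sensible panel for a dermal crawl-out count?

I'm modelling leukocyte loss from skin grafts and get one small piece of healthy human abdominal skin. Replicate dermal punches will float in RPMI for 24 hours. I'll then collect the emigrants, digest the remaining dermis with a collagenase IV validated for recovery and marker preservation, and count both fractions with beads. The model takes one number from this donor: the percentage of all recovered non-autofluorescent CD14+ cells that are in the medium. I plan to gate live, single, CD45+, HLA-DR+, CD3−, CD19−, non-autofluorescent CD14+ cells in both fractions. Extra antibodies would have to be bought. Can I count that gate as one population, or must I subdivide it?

My number is a ratio: gated cells in the medium divided by gated cells in the medium plus the digest. At the start, all of them sit in the dermis, probably as a mixture of monocyte-derived macrophages and some cells closer to dendritic cells. Those may leave at different rates, but the pooled percentage already weights each by its abundance. Splitting them and adding them back would give the same answer. I would need subsets to explain who leaves, or to predict skin of a different composition, and my model asks for neither.

Over 24 hours, some cells will die and some may change their CD14 or HLA-DR expression. That would matter if I were claiming a fraction of the cells originally present, but I have defined the quantity among those recovered at the end. Extra subset markers would not restore the missing cells anyway. Resident macrophages, which largely stay put, could inflate the denominator, but my autofluorescence exclusion addresses them. Blood monocytes trapped in vessels should contribute little in healthy skin, and they fall within my stated definition.

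At harvest, the emigrants are either floating or lying on the bottom of the well. CD14+ cells stick to plastic, so any I leave behind would vanish from both fractions and pull the percentage down. Collection therefore has to include them. The cells still in the dermis then go through collagenase, where poor release or clipped CD14 would push the percentage up, but the enzyme is validated for exactly those things. Beads put the two fractions on an absolute scale despite different volumes, and replicate punches show the variation within this donor.

I'll count the gate as one population and buy no extra antibodies, and I'm confident that supplies the number my model needs. When collecting the medium, I'll rinse each well with cold EDTA buffer and pool the rinse with the emigrants.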